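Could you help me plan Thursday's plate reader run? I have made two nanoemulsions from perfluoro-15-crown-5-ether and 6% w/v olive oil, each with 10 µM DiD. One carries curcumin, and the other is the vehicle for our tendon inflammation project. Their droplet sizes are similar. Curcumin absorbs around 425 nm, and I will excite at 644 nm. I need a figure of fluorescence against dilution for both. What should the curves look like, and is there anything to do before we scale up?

Expect the curcumin curve to run below the vehicle curve. Your wavelength gap excludes direct absorption and resonance energy transfer, but drug and dye are packed together in a thin oil layer at roughly ten times their nominal concentrations. In that setting curcumin lowers DiD's signal, for reasons not yet established. DiR, only two carbons longer, seems to escape this, so make a DiR pair as well, with exactly the same oil, cosolvent and processing.

On Thursday, resuspend all four emulsions and plate each in triplicate, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Hold the gain constant within each pair, reading DiD at 644/665 nm and DiR at 750/780 nm. At each step, work out R = (curcumin emulsion − blank)/(vehicle − blank). Don't take straight lines as reassurance, since water separates the droplets without diluting their contents.

There is little evidence behind this ranking, so repeat with fresh batches. Scale up whichever dye gives R indistinguishable from 1 across them. If you must keep a dimmed DiD formulation, give it its own standard curve.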